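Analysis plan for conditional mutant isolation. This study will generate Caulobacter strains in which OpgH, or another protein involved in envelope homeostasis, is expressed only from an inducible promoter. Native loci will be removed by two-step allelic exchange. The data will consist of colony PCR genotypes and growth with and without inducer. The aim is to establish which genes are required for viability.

All OpgH strains, including derivatives, will be constructed entirely in M2G with inducer. Recovery in low-osmolarity PYE can approach zero even when the finished, induced strain grows normally there. Because evidence for other envelope genes is lacking, those will be attempted in both media in parallel, with genotypes recorded by medium.

If about 24 resolved colonies contain no deletion, we will change the medium or correct complementation before extending the screen. Failure to recover a mutant will not count as proof of essentiality, which will be judged from inducer dependence.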